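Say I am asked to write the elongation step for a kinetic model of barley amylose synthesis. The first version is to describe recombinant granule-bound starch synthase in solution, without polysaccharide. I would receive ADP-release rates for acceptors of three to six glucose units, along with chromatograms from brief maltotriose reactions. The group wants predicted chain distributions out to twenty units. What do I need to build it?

The inputs end at six units, just before this enzyme changes behavior. Seven-unit chains accumulate, activity almost triples at eight, and products trail out to around twenty. Carrying one short-chain rate forward would misrepresent most of my range.

I need maltotriose followed past seven units, for up to 24 hours, and initial rates on every longer acceptor available. My baseline will be dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with c for concentration and k for relative rate. I will compare it with the chromatograms at equal glucose incorporation, varying the unmeasured rates.

A poor fit would tempt me to add a state in which the chain stays bound. Yet the tail could also come from rapid extension of released chains, and ADP release cannot tell me which.

So I will request eight-unit acceptor reactions at several low conversions, subtract starting impurities, and extrapolate the proportion of products with two or more additions to zero conversion. If it remains clearly positive, I will include retention. If it vanishes, I will model that length as a single addition followed by release.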